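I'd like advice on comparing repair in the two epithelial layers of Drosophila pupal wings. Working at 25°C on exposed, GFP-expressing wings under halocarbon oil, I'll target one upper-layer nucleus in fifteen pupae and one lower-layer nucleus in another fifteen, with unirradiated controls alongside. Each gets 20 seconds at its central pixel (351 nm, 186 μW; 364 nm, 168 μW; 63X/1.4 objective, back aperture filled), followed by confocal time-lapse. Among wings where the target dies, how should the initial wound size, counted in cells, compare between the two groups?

You would expect a one-cell wound in either layer, since the damage is concentrated at the focus. What could undo that is the beam crossing the upper epithelium to reach a lower nucleus, killing cells on the way. That would require overlying cells to receive something approaching the focal dose. With the back aperture of a 1.4 NA objective filled, however, the light converges very steeply. Roughly 10 μm above a submicron focus, it is spread across tens of microns, shared among many cells and at least a thousandfold less intense. Depth may weaken the focus slightly, but you are counting only successful kills. Expect initial wounds of about one cell in both groups.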